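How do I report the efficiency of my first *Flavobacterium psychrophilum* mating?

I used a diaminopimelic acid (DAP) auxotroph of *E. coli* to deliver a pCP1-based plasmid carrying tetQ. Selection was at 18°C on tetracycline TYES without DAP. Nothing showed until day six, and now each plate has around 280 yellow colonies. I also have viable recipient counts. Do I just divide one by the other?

Hold off, because you could get those plates with no transfer at all. On tetracycline TYES, this organism can produce hundreds of false positives after six or seven days. They are recipients, so they are yellow too, and leaving out DAP does nothing to stop them.

The most useful change is the marker. Put aac(6′)-aph(2″) in place of the tetQ coding region, under the same expression signals, and use gentamicin at 10 µg/mL. Real transconjugants should appear in about three to four days.

Alongside, mate the same donor strain without any plasmid, keeping cell numbers, agar batch and incubation identical. Check both daily and pick while this control is empty. Similar counts on both mean the selection tells you nothing. Restreak your picks next to the parent and verify them by plasmid extraction. Then report:

Frequency = (colonies × fraction confirmed) / (fraction plated × total viable recipients).

The evidence favoring gentamicin is narrow, so you can keep tetracycline if its control stays empty and your colonies contain the plasmid.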